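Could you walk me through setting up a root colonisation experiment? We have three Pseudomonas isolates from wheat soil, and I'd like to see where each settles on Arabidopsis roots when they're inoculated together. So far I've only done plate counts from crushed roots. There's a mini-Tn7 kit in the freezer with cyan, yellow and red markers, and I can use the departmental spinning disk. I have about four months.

I'd give each isolate its own colour and image seedlings grown on vertical agar plates. Spend the first month tagging each in all three colours, confirming insertion downstream of glmS by PCR, and comparing growth and root counts with the parents. Check antibiotic sensitivities first, and that the spinning disk has roughly 445, 514 and 561 nm lasers.

Use month two for a pilot. Surface-sterilise seeds, chill for two days, and grow for a week on half-strength MS with 1% agar. Omit sucrose so the bacteria depend on the root. Give each root 10 µl of washed cells at OD600 0.01, using each isolate alone, a 1:1:1 mix and buffer only. Plate the inoculum to check the ratio.

At days 1, 3 and 7, rinse gently, mount with a spacer, and take stacks at the tip, elongation zone, root hair zone and lateral root junctions. Single strains reveal bleed-through and where each settles without competition. Include untagged parents too, because pyoverdine can pass for cyan. A tag might change an isolate's clumping without changing its counts, so compare tagged strains and parents with the same far-red stain before fixing the colours.

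In month three, run three independent experiments with about eight roots per treatment and time point, keeping your crushed-root counts on parallel seedlings. That leaves month four for a colour swap and measuring coverage against distance from the tip.

Single-copy tags can be dim, so look early and give the weakest coloniser the brightest marker. If rinsing dislodges cells, grow roots under agar in coverslip-bottomed chambers.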